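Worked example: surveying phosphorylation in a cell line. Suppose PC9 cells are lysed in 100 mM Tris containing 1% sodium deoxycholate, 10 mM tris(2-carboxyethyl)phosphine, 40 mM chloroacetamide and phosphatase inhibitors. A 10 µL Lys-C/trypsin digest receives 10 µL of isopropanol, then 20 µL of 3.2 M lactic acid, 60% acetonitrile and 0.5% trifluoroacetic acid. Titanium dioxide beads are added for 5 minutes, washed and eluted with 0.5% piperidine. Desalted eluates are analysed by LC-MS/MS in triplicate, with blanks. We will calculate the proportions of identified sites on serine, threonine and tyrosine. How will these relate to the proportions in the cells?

The proportions should give a reasonable approximation of how the cells' detectable phosphosites are divided among the three residues. As a rough expectation, 80–90% will be on serine, 10–15% on threonine and a few percent or less on tyrosine.

The first reason is that the preparation preserves phosphorylation. Deoxycholate disrupts the cells, phosphatase inhibitors limit phosphate loss, and chloroacetamide can also alkylate the catalytic cysteine of tyrosine phosphatases. Phosphoserine, phosphothreonine and phosphotyrosine all tolerate the acidic loading step and a brief piperidine elution.

One might wonder about acidifying a digest that still contains deoxycholate, since it precipitates in aqueous acid and could carry peptides with it. For that to happen here, the solvent would have to be unable to hold the protonated detergent. The final 40 µL contains at most 0.25% deoxycholate in 25% isopropanol and 30% acetonitrile, and the isopropanol goes in before the acid. That much organic solvent should keep it dissolved, so precipitation should not distort the result.

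The second reason is that titanium dioxide binds the phosphate group, which all three modified residues share. Lactic acid, at a final 1.6 M, suppresses the binding of acidic unphosphorylated peptides, and five minutes is adequate for capture in such a small, mixed volume. Recovery varies between peptides, but not enough by residue to overturn the overall pattern.

To calculate the proportions, combine the triplicates, exclude identifications attributable to carryover, keep confidently localized sites and count each protein position once. If 5,000 sites comprised 4,350 serines, 575 threonines and 75 tyrosines, the result would be 87%, 11.5% and 1.5%. These figures count distinct detected sites, so they do not measure the amount of phosphate on each residue type. They support the conclusion that phosphosites in PC9 cells are mostly on serine, with a smaller share on threonine and few on tyrosine.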